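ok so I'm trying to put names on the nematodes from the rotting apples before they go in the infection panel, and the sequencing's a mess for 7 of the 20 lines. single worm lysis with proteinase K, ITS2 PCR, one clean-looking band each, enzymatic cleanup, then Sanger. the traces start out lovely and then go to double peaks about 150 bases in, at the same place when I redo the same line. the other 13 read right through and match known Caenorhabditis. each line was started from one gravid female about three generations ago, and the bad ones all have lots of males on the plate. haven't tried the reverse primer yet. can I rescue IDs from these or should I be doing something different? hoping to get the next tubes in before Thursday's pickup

Yes, these should be rescuable. Send the same cleaned PCR products with the reverse primer for Thursday. You most likely have two ITS2 variants differing by a small indel, so the trace reads cleanly until they fall out of register, while the gel shows one band. Lots of males suggests outcrossing species, which often carry this variation, either between alleles or among rDNA repeats.

Meanwhile, trim each trace to the clean first 150 bases and BLAST it. That may only give you a genus or species group, particularly if much of it is conserved 5.8S. With a single indel, the reverse read will be clean up to the same spot from the other side, and you can join the two for nearly the full sequence. If there are several, you'll have a messy gap, but the flanks are often enough. Poly Peak Parser or Indigo can also separate the overlapping sequences using your closest match as a reference.

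Look at the bases just before the trouble starts, too. A long run of A or T points to polymerase slippage instead. The reverse read helps there as well, as can repeating the PCR with a proofreading enzyme.

If you have lysate left, amplify 28S D2/D3 or part of 18S and send that in the same pickup. Both usually read cleanly and will place anything that isn't Caenorhabditis, though they may not separate close relatives. For any line still ambiguous, send the ITS2 product for nanopore amplicon sequencing and ask for the raw reads, or clone it and sequence four to six colonies. I wouldn't wait on inbreeding, which is slow and may not remove variation among repeats.

Where the match is close between sister species, cross about five L4 females with males of a known strain, do the reciprocal, and check for fertile offspring through the F2. Freeze all seven lines now, before they lose diversity or get sickly from inbreeding.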